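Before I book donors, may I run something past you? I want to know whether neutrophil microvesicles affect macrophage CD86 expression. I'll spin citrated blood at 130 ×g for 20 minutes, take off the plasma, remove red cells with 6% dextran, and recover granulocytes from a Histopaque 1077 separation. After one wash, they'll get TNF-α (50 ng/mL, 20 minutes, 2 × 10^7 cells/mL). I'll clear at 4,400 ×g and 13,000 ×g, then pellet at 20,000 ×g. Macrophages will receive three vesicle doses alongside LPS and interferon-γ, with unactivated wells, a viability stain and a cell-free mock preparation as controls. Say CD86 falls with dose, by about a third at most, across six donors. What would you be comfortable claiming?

The claim depends on where the pelleted material comes from and what travels with it. Monocytes shed vesicles that can modulate macrophages, so any left in the preparation are a possible source. On Histopaque 1077, however, they stay at the interface while granulocytes pellet, typically leaving roughly 1% monocytes or less. Even if each shed five times as much as a neutrophil during the 20 minutes, they would supply only about 5% of the vesicles. Driving the result would require poor separation or exceptional potency, and neither is likely. A stained cytospin would document purity, including eosinophils, which pellet with the neutrophils but are usually a small minority.

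Platelet vesicles are another candidate, since 20,000 ×g would collect them too. Most platelets leave with the plasma after the slow spin, and more are lost at the density interface and in the wash. Some will remain attached to granulocytes, but TNF-α is a weak platelet stimulus, so their contribution should be minor.

Residual TNF-α would also rise with vesicle dose. Leaving roughly 10 μL over the pellet carries about 0.5 ng in total, which is then divided among wells where LPS and interferon-γ are already inducing the macrophages' own TNF-α. A mock containing TNF-α, processed identically and matched in volume, tests this directly.

Provided the mock has no effect and viability holds, it is reasonable to claim that microvesicle preparations from TNF-α-stimulated neutrophils reduce CD86 expression on LPS- and interferon-γ-activated macrophages in vitro, dose-dependently and by up to about a third. The unactivated wells will show how much of the induced rise this represents. One marker does not establish repolarisation, weaker T-cell stimulation or the responsible cargo, but the design supports the CD86 claim, and donors can be booked as planned.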